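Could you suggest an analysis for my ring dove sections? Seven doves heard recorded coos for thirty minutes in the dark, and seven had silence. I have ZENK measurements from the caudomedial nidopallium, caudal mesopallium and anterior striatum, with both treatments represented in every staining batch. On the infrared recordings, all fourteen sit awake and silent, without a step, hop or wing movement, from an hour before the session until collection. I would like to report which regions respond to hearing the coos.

Your recordings show that every dove sat still, including during the hour before testing, so you can compare playback with silence directly. That comparison misleads when the sound sets birds moving. Movement induces ZENK in the anterior striatum and other forebrain areas, which then pass for auditory regions. In that event you would restrict the analysis to still birds and test extra animals to replace the movers. Yours already are still listeners and still controls, so keep all fourteen.

Check the regional outlines against anatomical landmarks with the slides coded. Average across sections to obtain one value per region per dove, since the bird is your experimental unit. For each region, fit expression against treatment and staining batch, taking logs if the spread grows with the mean. Report the playback effect with its confidence interval, and apply a Holm correction across the three tests.

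You can describe regions with a reliable increase as hearing-responsive. Where the interval is wide and includes zero, say that a weak response remains possible.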